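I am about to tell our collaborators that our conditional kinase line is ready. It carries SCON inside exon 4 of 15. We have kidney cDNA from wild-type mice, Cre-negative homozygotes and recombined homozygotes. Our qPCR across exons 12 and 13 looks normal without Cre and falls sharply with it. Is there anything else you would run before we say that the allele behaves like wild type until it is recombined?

Signing off now could pass a partly impaired allele as normal. The cassette's donor can splice straight to exon 5, dropping exon 4's downstream portion from some transcripts before Cre and, at affected loci, essentially all afterwards. Your assay counts those too.

Run qPCR across that portion's junction with exon 5, and express both assays as 100 × 2^(−ΔΔCt) percent of wild type. A lower value at the new junction supports skipping. Confirm that losing the portion shifts the frame, and otherwise choose another site. Alleles differ and the frequency is unknown, so test yours.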